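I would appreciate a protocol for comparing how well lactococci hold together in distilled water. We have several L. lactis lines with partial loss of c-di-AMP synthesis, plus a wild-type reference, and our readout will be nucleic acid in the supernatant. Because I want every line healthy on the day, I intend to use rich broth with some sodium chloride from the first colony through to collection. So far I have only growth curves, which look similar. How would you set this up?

Take the cells out of that broth for their last round of growth. Salt, GM17 and heart infusion can give protection that survives rinsing, so your plan could make fragile lines appear normal.

1. Raise static GM17 starters at 30°C, salting them only if necessary.
2. Transfer one part in a hundred to unsalted GY, which contains 13.3 g/L glucose, 13.3 g/L yeast extract and 1 mM K2HPo4. This choice matters most. If a line cannot grow, give it and the reference the lowest workable salt concentration.
3. As rescue controls, also grow mutants in GY with 0.05, 0.1, 0.15 and 0.2 M NaCl.
4. At OD600 0.5, pellet 1.5 mL. Rinse with 0.1 M potassium phosphate (pH 6.5) containing 10 mM MgSO4, then with a tenfold dilution.
5. Resuspend in 100 µL water, centrifuge immediately and run 20 µL of supernatant on agarose.

Look for excess mutant DNA and rRNA that diminishes with salt, although no dependable effect size is known. If every lane is blank, examine the rinses for early lysis and try another medium.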